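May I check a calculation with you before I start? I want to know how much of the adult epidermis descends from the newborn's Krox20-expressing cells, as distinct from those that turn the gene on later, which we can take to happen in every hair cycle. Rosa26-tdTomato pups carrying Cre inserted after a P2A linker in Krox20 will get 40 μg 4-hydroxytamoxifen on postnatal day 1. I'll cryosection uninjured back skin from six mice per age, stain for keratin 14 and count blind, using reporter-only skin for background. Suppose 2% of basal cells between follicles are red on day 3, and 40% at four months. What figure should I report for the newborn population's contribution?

The calculation depends on labelling stopping shortly after day 1, so the crucial step is what switches the recombinase on. You describe Cre, with no oestrogen receptor domain. That enzyme is active whenever Krox20 is expressed, and 4-hydroxytamoxifen does nothing to time it. Each hair cycle will therefore permanently label new cells and their descendants. Reporter-only skin will look clean because it lacks Cre, and blind counting cannot distinguish early from late labelling.

This could be a large effect. The rise from 2% to 40% could reflect twentyfold enrichment of the newborn lineage, almost entirely new labelling, or anything between. Since you expect fresh expression every cycle, you cannot assume that the later share is small.

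You cannot report a figure for the newborn contribution from this design. The 40% is the fraction of interfollicular basal cells with Krox20 expression at any point in their ancestry, including before birth, and is at best an upper bound. Subtracting or dividing by 2% will not fix it. Use Krox20-CreERT2 with the day 1 pulse, measure initial labelling efficiency, and follow vehicle-treated littermates carrying both alleles to four months to measure leak. If your line really is CreERT, you still need that last control.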